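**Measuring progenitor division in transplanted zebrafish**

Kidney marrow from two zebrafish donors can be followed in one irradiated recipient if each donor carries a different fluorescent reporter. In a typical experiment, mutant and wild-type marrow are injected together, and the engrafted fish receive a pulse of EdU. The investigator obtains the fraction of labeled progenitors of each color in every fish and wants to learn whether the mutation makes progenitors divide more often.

The customary analysis subtracts the wild-type value from the mutant value within each fish, which assumes that wild-type cells are indifferent to their neighbors. If niche space or growth factors are limited, a stronger mutant may depress wild-type division while barely changing its own.

Therefore, transplant two similarly sized groups in parallel. One receives mutant and reference marrow, and the other receives wild-type sibling and reference marrow. Match the reference preparation, colors, ratio, dose and irradiation. Plot all four EdU-positive fractions, calling their means M for mutant, W for sibling, and Rm and Rw for their respective partners.

M − W estimates the mutant's change under competition, while Rm − Rw estimates its neighbors' change. The corrected gap, (M − Rm) − (W − Rw), equals the first minus the second, so it establishes only a relative advantage. Calculate confidence intervals with fish as replicates and transplant sessions as blocks.

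Evidence for such shifts in mouse B cells does not establish their size in fish. Check that W resembles Rw and that any reference shift recurs.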